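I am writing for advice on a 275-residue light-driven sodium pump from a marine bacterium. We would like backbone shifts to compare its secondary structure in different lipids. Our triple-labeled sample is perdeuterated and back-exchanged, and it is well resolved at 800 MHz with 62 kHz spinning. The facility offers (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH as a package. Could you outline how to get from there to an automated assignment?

The decision that matters most comes before you measure. That package relies on amide peaks to bundle carbon shifts into residues. With 275 residues, overlap is likely to confuse the bundles, and similar carbon shifts offer competing neighbors. Automation may place only a quarter of your sequence despite the resolution.

1. Reserve time for the entire package and one complete extra pair. Either pair below may take you to around half, and you should expect only modest gains beyond that.

2. Acquire (H)CANH before anything else. Follow it with short tests to establish the sensitivity and running time of the longer experiments.

3. Choose the 4D pair if the signal supports it, and consider nonuniform sampling to shorten it. (H)COCANH connects an amide with its own CO and CA, while (H)(CO)CACONH connects it with its predecessor's. Each link then uses two carbons known to share a residue.

4. As an alternative, choose the 3D nitrogen pair. (H)N(CA)(CO)NH reveals N(i−1) at each amide and (H)N(CO)(CA)NH reveals N(i+1), so these links need no carbon comparison.

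5. Enter the experiments in the FLYA library. Allow 0.07 ppm for protons and 0.4 ppm for heteronuclei, and perform ten runs using a population of 50 and 15,000 iterations. Retain shifts reproduced in at least 80% of runs. Report only residues in consecutive groups of two or more, each with at least two backbone atoms assigned.

6. Repeat the calculation with some peak lists withheld. When adding lists stops helping much, begin manual extension. Trace all automated stretches through the spectra, using the 4Ds if available, because the program can be confident and wrong.

Treat my proportions as provisional, especially for a helical pump, and use the last step to test them. They do not show that one pair uses time better. Also check your (H)CANH peak count early, since unexchanged or mobile sites missing there will not reappear in four dimensions.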